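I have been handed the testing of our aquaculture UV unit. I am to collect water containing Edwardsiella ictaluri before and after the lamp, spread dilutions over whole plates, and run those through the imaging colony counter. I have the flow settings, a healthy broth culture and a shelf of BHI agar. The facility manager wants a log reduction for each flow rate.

My survivors will land far apart, and that worries me. Plain BHI can support this species in patches while solitary cells fail, probably from peroxide, so I could flatter the lamp. I will pour all counting plates with 100 U/mL bovine liver catalase to get discrete colonies, adding it filter-sterilized at 45–50 °C. Any selective medium will get catalase too and be judged against those plates, as our shelf agar is a doubtful standard. Since this is known from just one strain, I will first spread ours with and without the enzyme.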